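# Delay the light when labeling a brief response with CaMPARI2

When CaMPARI2 is used to map a fast, stimulus-locked behavior, the acoustic escape of free-swimming larval zebrafish, an early light pulse labels the responding regions less well than a later one. Labeling strengthens as the start of a 250-ms pulse moves from 250 to 750 ms after the stimulus, with enrichment over pre-stimulus controls becoming roughly 1.5 to 2 times as large in the top hindbrain regions. Maps are also more consistent between fish at 500 or 750 ms than at 250 ms.

CaMPARI2 converts irreversibly from green to red when violet light coincides with high calcium. Because an escape can be over within 200 ms, it is tempting to illuminate right afterward, before calcium decays. Here, that gives a weaker, more variable map for the same light dose.

One possible reason is that calcium takes time to build up and the indicator is slow to become convertible. Alternatively, later pulses may capture activity that follows the escape, such as further swimming or arousal. Read the map as activity associated with the stimulus, without assigning it all to the initial burst.

The benefit applies to regional averages, chiefly in the hindbrain, in one pan-neuronal line. With 125-ms pulses, forebrain signal is muted or reduced at onsets of 750 and 875 ms. The exact optimum and the effect of delays under 250 ms aren't established, nor is the timing for single cells or for other behaviors, species or indicator variants. A late pulse could miss a faster-decaying signal, for which early light may be appropriate.

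Results differ between labs, so check the timing in your own preparation. In one session, give separate groups identical pulses starting at 250 or 750 ms, and normalize both to a shared pre-stimulus control. Keep the onset that gives stronger, more consistent enrichment in regions you chose beforehand.

To map larval acoustic escapes:

- Start a 250-ms, 405-nm pulse 750 ms after each stimulus.
- Accumulate signal over repeated trials. Workable conditions are 100 stimuli spaced 45 s apart, with about 1.1 W/cm² measured at the sample.
- Give controls identical stimuli and light, with each pulse ending as the stimulus begins, and express each region's red/green ratio relative to that region's control median.
- Confirm that escape rates are similar between groups, because larvae see the light and its timing can alter their behavior.

For hindbrain maps of these escapes, start the light at 750 ms rather than 250 ms by default.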